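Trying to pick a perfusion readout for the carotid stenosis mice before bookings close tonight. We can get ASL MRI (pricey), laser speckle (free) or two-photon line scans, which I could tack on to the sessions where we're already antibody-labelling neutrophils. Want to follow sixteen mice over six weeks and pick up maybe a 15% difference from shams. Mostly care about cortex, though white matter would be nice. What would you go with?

I'd book laser speckle. It's free, quick to repeat and covers the cortex.

1. Image at baseline, just after surgery, and at weeks one, two, four and six, expressing flow relative to each mouse's baseline. Cortical flow partly recovers, so the early points matter.
2. Keep the skull preparation, exposure, regions, temperature and anaesthesia identical. Average five minutes after stabilisation, keeping isoflurane low because it dilates vessels.
3. Run speckle before any antibody. Even labelling doses of anti-Ly6G may release capillary plugs and shrink the difference you want. That's uncertain in amyloid mice and needs checking in stenosis, so compare flow before and after antibody or isotype in both groups. Effects can carry over, so ideally leave labelling until the end or use separate mice.
4. Take two baselines on different days to check repeatability. With eight per group, you have about 80% power for a 15% difference if the between-mouse SD is 10%. If it's worse, make your main outcome the average across visits or add mice.

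ASL is better if you need absolute or deep flow, but mouse white matter is thin and noisy, and steel microcoils can wreck the labelling, so check your coil material before paying. Endpoint myelin staining is a cheaper way to assess white matter damage. Line scans are worth adding for capillary mechanism, using dextran alone before the antibody goes in.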